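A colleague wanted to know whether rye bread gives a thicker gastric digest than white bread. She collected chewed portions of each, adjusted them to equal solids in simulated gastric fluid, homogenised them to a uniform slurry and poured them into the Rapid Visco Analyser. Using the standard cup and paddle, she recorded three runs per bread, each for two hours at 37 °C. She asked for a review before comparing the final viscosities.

Stirring in the standard smooth cup fails when a chewed bolus enters as a cohesive lump, because the paddle carries it around without mixing it. The remedy then is to keep the paddle and add three thin vertical wall baffles, narrowing the gap to about 1 mm. These samples, however, were homogenised before loading, so there is no lump to drag and no reason to modify the cup. Her setup is appropriate. She should go ahead and compare the mean final apparent viscosities, reporting the spread among replicates.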